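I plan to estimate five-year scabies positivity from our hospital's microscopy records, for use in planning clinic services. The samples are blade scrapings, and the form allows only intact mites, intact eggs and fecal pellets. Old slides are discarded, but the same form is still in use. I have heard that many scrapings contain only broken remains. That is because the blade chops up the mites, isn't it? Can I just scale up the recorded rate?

Cutting is the best guess, together with shells left after hatching, but the pieces alone don't prove how they arose. The pattern itself is firmer: in human blade scrapings, roughly a third of slides with scabies material have fragments and no intact mite or egg. Your form misses these unless pellets are present too.

Don't scale up, though. Pellets rescue some slides, your readers may have ticked "mite" for recognisable pieces, and your hospital's share may be different.

Check current practice instead. Define mite fragments (mouthparts, legs, body pieces, bristles, spines) and shell fragments (halves, slivers, scraps). Keep consecutive slides until you have 30 to 50 routine positives. Have a blinded second reader list every feature on all of them, negatives included, and count the negatives with fragments that two readers agree on.

If there are any, add both categories and report future rates with and without fragments, listing treated patients separately. If there are none, keep the form. For the five archived years, publish the recorded rate as a lower bound on slides with mite material.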